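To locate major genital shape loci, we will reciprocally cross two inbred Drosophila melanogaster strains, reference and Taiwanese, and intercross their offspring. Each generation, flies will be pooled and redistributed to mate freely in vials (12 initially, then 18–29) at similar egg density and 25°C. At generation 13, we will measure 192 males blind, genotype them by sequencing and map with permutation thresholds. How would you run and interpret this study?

Let's picture a male in these vials. If our reference is the sequenced iso-1 strain, he may inherit yellow, cinnabar, brown and speck. Yellow males mate poorly, and cinnabar brown homozygotes have white eyes and poor vision. They compete with normal males every generation, so even a moderate disadvantage compounds. We should expect reference ancestry to dwindle near the X tip and on parts of 2R, potentially leaving too few carriers to detect even a major locus. Permutations cannot restore that power.

Now picture his F1 ancestors. The reference lacks P elements, while a wild Taiwanese strain probably carries them. Offspring of reference mothers may therefore have dysgenic gonads at 25°C. Sterility is usually partial at that temperature and the reciprocal cross is protected, so this should skew contributions without ending the experiment.

We would confirm the strain's markers, check F1 fertility in both directions, and use many single-pair matings with equal contributions to limit competition. We would also track the visible markers, freeze samples each generation, and plot ancestry along the genome before mapping with a kinship correction. Strong peaks where both alleles remain common should be credible. Under free mating, however, depleted regions on X and 2R must be reported as poorly tested, since missing peaks there cannot exclude shape loci.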